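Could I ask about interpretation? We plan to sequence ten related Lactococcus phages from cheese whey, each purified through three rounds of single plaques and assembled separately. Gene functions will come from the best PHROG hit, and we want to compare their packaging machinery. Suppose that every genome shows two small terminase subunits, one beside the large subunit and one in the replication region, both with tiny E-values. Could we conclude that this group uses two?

Most people would first suspect a mixture of phages, but repeated plaque purification makes that unlikely.

I'd think harder about the fact that all ten answers would come from one source. Looking something up repeatedly reproduces any error in the reference, and an excellent match says only that you have found the right entry. It doesn't test what somebody wrote on it.

Your ten second subunits would thus rest on a single family name. If it is mistaken, you would report a packaging novelty and overlook whatever the gene really does. I can't tell whether that is so in your phages, but Kuttervirus gives reason to check. There, phrog_800, called "terminase small subunit" in the September 2021 release, is probably a deoxynucleoside kinase. It duplicates a role filled by a distant terminase pair, sits with nucleotide metabolism genes, and matches kinase structures.

So favour the copy beside your large subunit, and investigate the other. Search its profile against pdb70, looking for probability above 80%, an E-value below 1e-3 and coverage of most of the protein. Then ask whether the suggested function suits the adjacent genes, and whether that arrangement recurs in relatives. If structure and context agree on another job, replace the label despite its tiny E-value, call the new function putative, and record the original name, release and evidence. If they conflict or say nothing, report the function as uncertain.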